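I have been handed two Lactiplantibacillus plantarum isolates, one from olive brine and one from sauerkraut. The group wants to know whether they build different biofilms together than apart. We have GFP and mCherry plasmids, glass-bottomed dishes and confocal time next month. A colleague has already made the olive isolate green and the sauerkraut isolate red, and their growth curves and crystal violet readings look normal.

Suppose the red strain forms clumps. Could I call that a property of the sauerkraut isolate? I couldn't, because I would only have seen it carrying one construct. In Streptococcus mutans, an mCherry construct can clump one isolate and leave another alone. The evidence is slim, and I don't know whether it extends to my species. Our normal readings won't settle it, since the same amount of biofilm can lie flat or sit in heaps.

So I need the two missing strains, olive in red and sauerkraut in green. Before mixing anything, I'll grow all four singly beside both unlabeled parents, on three separate occasions. With one spectrally separate counterstain throughout, I'll take five stacks per dish and compare form, coverage, clump size and thickness.

Any strain that consistently differs from its parent beyond replicate variation is out, even a green one. I'll pick my pair from what remains, or change vectors if no pair survives. If everything passes, I'll mix both ways round and see whether the pattern stays with the isolate.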